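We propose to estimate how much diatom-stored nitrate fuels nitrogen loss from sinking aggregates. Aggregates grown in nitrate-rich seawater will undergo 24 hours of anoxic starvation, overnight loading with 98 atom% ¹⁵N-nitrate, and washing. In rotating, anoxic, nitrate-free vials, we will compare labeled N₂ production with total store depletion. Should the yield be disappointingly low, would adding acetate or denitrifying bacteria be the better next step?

Reviewer's comment: Either step reads scarce label as scarce conversion. But where tracer is added on top of a native reserve, it reports only its own share of the flow. Here the reserve is nitrate that the diatoms retain through starvation. Its loss is counted and its contribution to N₂ is missed, so the authors could be trying to stimulate a process that they have merely undercounted.

Despite nearly pure tracer, half the store or more may be unlabeled. Please measure labeled and total nitrate in freeze-thaw extracts of at least three washed time-zero replicates per batch. Add excess ²⁹N₂ to twice excess ³⁰N₂, divide by the store's measured ¹⁵N fraction, and correct labeled nitrite and ammonium likewise. Consider amendments only if the corrected gas yield is still low.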